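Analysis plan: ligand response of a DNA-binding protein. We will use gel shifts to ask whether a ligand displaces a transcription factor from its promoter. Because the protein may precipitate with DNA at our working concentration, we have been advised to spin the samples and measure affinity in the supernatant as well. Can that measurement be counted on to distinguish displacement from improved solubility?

Yes, provided the concentrations left after spinning are known. It measures soluble binding, which the free band cannot isolate. For Csa3, it shows little affinity change even though ligand increases free probe. We will run unrelated DNA alongside and score complex separately from well and missing signal. Wherever precipitate forms, we will spin for 5 minutes at 6000 rpm and measure protein and DNA losses. If these are large, we will try less protein and recheck. We will claim displacement only if ligand raises promoter Kd beyond replicate error and a nonbinding analogue's effect.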